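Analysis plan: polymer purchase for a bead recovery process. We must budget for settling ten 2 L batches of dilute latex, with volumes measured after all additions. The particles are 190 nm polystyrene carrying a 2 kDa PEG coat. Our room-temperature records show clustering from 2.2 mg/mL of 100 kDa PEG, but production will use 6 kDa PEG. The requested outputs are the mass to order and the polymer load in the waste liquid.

First, multiply the recorded threshold by 40–50, which puts the short-chain onset at about 90–110 mg/mL. For 20 L, provisionally budget 1.8–2.2 kg plus an operating margin, and assume that nearly all of it enters the waste. Overlap scaling would suggest under 0.4 kg, a dose likely to leave every batch dispersed, because it badly underestimates how much short PEG these coated beads need. The multiplier has limited support. Before ordering, test small aliquots from 40 to 150 mg/mL, and recalculate both outputs from the lowest dose that gives rapid settling.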